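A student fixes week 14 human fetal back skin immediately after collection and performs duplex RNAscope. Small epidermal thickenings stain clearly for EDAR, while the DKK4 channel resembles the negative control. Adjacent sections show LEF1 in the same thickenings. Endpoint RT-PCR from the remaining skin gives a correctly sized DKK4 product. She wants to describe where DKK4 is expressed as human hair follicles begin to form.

Question 1. Does the PCR band mean that staining failed?

No. Endpoint PCR can amplify RNA too scarce to see in sections. Unlike mouse placodes, native human placodes are expected to lack visible DKK4, even while expressing WNT targets such as LEF1. EDAR confirms that placodes and preserved RNA are present.

Question 2. Which control would make the empty channel interpretable?

She should induce the target in fresh human fetal skin. Explants go on filters in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2 for about 20 hours at 37°C. They should stain clearly, whereas parallel vehicle explants should stain weakly from culture alone. Mouse skin provides a comparison, but its separate probe cannot validate hers.

Question 3. What may she conclude?

If stimulated explants stain, native DKK4 is below detection. If they do not, she must troubleshoot the probe and stimulation. Existing evidence is slim, so she should check further specimens, and she cannot exclude trace expression, a brief pulse or a function.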